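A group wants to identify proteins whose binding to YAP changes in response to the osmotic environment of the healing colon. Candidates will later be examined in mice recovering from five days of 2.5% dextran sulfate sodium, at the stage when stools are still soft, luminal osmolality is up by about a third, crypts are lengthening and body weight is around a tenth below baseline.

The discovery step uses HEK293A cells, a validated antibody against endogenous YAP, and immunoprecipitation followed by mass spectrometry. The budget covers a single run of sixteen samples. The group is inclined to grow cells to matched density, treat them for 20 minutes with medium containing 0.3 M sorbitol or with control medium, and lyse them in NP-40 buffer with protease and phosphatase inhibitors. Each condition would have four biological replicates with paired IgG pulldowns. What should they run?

The main difficulty is the size of the stimulus. Culture medium is roughly 300 mOsm/kg, so adding 0.3 M sorbitol about doubles its osmolality, whereas the lumen of the recovering colon rises by only a third. Crypt cells, sheltered by mucus and bathed basally by interstitial fluid, may experience less still. A doubling causes severe shrinkage, macromolecular crowding and strong stress kinase signaling, and YAP's partners under those conditions need not be the ones it has after a modest rise. The only affordable run could therefore yield a reproducible list of interactions that never occur in the mice.

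A milder stimulus risks smaller changes, some of which four replicates will miss. Including both doses, however, would cost replicates or matched IgG controls, and hits confined to the high dose would still be doubtful candidates for animal work. Extraction is another plausible source of error, because hyperosmotic stress can move YAP into condensates or the nucleus, and material left in the NP-40 pellet could resemble lost binding. This is probably less serious at a lower dose, and comparing partners relative to recovered YAP, as usual, accounts for simple differences in yield.

The remaining choices hold up. Matched density controls a major influence on YAP, and twenty minutes favors changes in binding over changes in protein abundance, although it will not capture adaptation over days. HEK293A cells lack some colonic proteins, but that is acceptable in a screen whose candidates will be tested in tissue.

The group should lower the sorbitol to about 0.1 M, which reproduces the rise of one third, and otherwise run the sixteen samples as intended: control and treated cells, four biological replicates each, with paired YAP and IgG pulldowns.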